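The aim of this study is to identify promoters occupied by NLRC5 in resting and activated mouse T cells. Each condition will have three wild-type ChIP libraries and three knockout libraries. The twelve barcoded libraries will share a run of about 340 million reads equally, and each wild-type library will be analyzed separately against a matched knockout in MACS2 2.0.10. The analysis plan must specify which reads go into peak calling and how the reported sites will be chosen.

Every library will be used whole. Default calling with this version loses real NLRC5 sites when a single ChIP library has hundreds of millions of reads and its control is much shallower, and such data warrant a comparison with random subsets. Here the run is divided twelve ways, so each call will receive about 28 million ChIP reads and a similar number of control reads. Neither great absolute depth nor a large imbalance is present, and ordinary calling works for NLRC5 in this range.

Reads will be demultiplexed, aligned to the mouse genome and filtered uniformly. Each wild-type library will then be called against its knockout with default settings at q = 0.05. Coordinates will be compared among the biological replicates within each condition.

A short list will not by itself prompt a looser threshold, since NLRC5 has few sites. Tracks at likely targets will be inspected for weak signal, and important doubtful sites will be tested by ChIP-qPCR against the knockout. We will report the replicate-supported peaks from the whole-library calls.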